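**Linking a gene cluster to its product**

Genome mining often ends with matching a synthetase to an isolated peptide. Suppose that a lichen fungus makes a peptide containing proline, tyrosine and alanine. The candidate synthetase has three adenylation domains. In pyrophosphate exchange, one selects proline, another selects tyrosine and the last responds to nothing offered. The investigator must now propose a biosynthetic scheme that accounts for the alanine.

Before invoking an outside enzyme, test the last domain in the forward direction. Exchange detects only reversible adenylation, so a scheme that omits a silent domain may omit a working one. How often this occurs is not established, but hydroxylamine trapping provides a direct check.

Incubate 10 µM domain with each panel member at 5 mM, together with 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris (300 µL, pH 8, 30 °C, 16 hours). Develop with one volume of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl. After centrifugation, measure absorbance at 540 nm against matched enzyme-free blanks. The strongest response clearly above the amino-acid-free control identifies the provisional substrate.

Verify loading onto the cognate phosphopantetheinylated carrier by intact mass. Each alanine would add about 71 Da. Restrict amino acid and ATP to roughly two equivalents, because repeated attachment can conceal the single addition. Only then draw the scheme, remembering that one domain can contribute more than one residue.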